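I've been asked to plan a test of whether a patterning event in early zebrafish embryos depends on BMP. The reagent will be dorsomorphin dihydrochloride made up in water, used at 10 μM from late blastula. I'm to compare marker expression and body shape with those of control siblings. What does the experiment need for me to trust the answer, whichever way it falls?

Most people would pipette the drug onto intact eggs, and I'm tempted too. Young embryos tear easily, and a small molecule ought to get through a chorion. Yet this salt, at this dose and stage, dorsalizes far less with the chorions on. I hold that point less firmly than the moderate dorsalization it gives in dechorionated Tübingen embryos, but it is enough to make a negative result in intact eggs untrustworthy. The chorion may hinder access, or removal may sensitize the embryo. Taking it off works either way.

These are my steps.

1. I'll dissolve the salt in water at 10 mM and freeze aliquots at −80°C.
2. I'll dechorionate the embryos before they are due for dosing, with the same method and handling for drug and control groups. Agarose-coated dishes and a smooth glass pipette will help protect them.
3. At late blastula, I'll add 5 μL of stock per 5 mL of medium to give 10 μM. Controls will get 5 μL of water, and both groups will stay in their solutions.
4. At 85% epiboly, I'll fix some of each for aldh1a2 and cyp26a1 in situ hybridization.
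5. I'll look for strong aldh1a2 reaching towards the ventral midline and for ventral cyp26a1 to be missing. I must score that domain specifically, because cyp26a1 is also expressed at the margin and in anterior neurectoderm.
6. With dorsalization confirmed, I'll score the patterning event itself.

If a later assay requires intact eggs, I'll divide one clutch four ways: intact or dechorionated, each with drug or water. I'll compare elongation at early somite stages and tail defects at one day, and keep chorions on only if both drug groups are clearly and equally dorsalized and the controls are normal.

I won't count on DMSO, earlier dosing or more drug to rescue a poor response. If intact embryos hardly react, my next run will be 10 μM again with the chorions off.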